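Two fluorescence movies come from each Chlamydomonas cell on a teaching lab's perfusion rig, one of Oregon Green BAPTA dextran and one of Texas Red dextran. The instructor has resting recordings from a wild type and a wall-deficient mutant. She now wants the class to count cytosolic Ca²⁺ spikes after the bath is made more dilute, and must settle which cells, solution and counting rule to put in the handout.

A counted spike requires a responsive cell, a sufficient shock and a detectable signal.

Responsiveness does not follow from fragility. Wall-deficient cells can react to salt yet ignore dilution, so choose walled cells. Evidence is sparse, so check both strains together.

Halving the buffer concentration is insufficient, so change rapidly to deionized water with 50 µM CaCl₂.

Dividing green by red cancels dye quantity, giving R. Spikes reach about 1.06 times baseline R₀, so a 1.10 cutoff loses most. Taking half that rise gives R/R₀ > 1.03. Require two consecutive frames, and check against resting recordings.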